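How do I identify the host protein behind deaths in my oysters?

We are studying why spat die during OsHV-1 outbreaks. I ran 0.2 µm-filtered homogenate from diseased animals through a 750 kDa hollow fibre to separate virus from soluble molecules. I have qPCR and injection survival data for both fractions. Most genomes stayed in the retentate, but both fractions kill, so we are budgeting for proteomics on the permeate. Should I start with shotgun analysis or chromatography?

Rule out virus before paying for either. Whatever pore size predicts, about 5% of OsHV-1 can cross that membrane, infectious particles included. Mortality can stay saturated at a twentyfold lower dose, so virus alone could explain both lethal fractions.

Refilter the permeate at 500 kDa, restore both new fractions to the starting volume, and repeat qPCR and injections with feed and seawater controls. That cutoff is only lightly validated, so go tighter if lethal permeate remains qPCR-positive. If killing follows the retained genomes, these deaths give you no grounds for a protein search.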